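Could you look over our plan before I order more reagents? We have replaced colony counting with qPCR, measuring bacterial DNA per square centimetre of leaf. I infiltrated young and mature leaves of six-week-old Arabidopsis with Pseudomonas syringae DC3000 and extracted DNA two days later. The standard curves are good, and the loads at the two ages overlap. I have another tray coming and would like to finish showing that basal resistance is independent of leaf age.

Give half of that tray an existing coronatine-deficient (cor−) mutant and half its wild-type parent. DC3000 can grow equally well in leaves that differ in resistance, probably because its coronatine suppresses salicylic acid defenses. That happens inside the leaf, so qPCR inherits the problem just as plating does.

Take both ages from each plant, choosing young adult leaves still dividing over most of the blade. Infiltrate at OD600 0.0002 in 10 mM MgCl₂ and confirm equal starting loads by plating. At 48 hours, collect eight four-disc pools per age and strain. Keep normalizing to area, since plant DNA content changes with leaf development. Grow enough plants for three independent runs.

For each strain, subtract the mature mean log₁₀ load from the young mean, attach a confidence interval, and test the age × strain interaction. Treat cor− as primary. A positive gap that disappears with wild type means mature leaves have extra resistance that the wild type overcomes.

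Findings vary between laboratories, so use this tray to check the pattern in yours.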